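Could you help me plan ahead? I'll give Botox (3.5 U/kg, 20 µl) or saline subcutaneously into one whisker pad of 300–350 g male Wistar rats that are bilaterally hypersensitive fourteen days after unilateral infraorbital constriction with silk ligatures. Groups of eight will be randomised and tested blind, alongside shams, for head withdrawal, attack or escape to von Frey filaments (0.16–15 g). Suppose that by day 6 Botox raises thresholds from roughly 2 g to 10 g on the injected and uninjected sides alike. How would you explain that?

Von Frey testing grew up on human skin and rodent paws. In animals, it assumes that the subject can still move, and that a higher threshold therefore means less sensation. Since Botox paralyses muscle, I would first ask whether toxin escaping into the circulation could weaken responses on both sides.

Your dose is only about 1.1–1.2 U per rat, in a small volume, and is well below the range expected to cause general weakness. Some local whisker paresis is plausible, but head withdrawal, attack and escape depend on neck, jaw and limb muscles. To turn a 2 g threshold into 10 g, weakness would have to suppress all of these, and you would probably see poor feeding, posture or locomotion. Body weight and a rotarod or grip test would check this cheaply, and Botox-treated shams should still respond briskly to a pinprick.

Could the toxin instead diffuse across the snout and act on the opposite pad? A little might travel, but its concentration should fall steeply from a 20 µl depot. That would give a strongly lopsided effect, whereas you have equal relief. The hypersensitivity on the uninjured side is also informative, because it points to central sensitisation that a treatment on one side could reverse.

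I would read your result as real relief of allodynia, most likely through a central action. The toxin is taken up by trigeminal sensory endings and transported along their axons to the ganglion and spinal trigeminal nucleus, where SNAP-25 cleavage reduces transmitter release and damps the sensitisation sustaining both sides. Onset within six days fits, and the toxin need not itself cross the midline. Behaviour alone cannot prove the route, since reduced peripheral input could contribute. To establish it, test whether blocking axonal transport with intraganglionic colchicine prevents the relief, and stain the brainstem for cleaved SNAP-25.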